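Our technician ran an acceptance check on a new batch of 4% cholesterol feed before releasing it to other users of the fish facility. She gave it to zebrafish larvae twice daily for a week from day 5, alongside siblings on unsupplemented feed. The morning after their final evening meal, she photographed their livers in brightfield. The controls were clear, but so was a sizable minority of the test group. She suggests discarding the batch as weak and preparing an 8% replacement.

Repeat the check with a 48-hour fast before discarding anything. Even properly made feed can leave a quarter to a third of responders looking clear during the first day after a meal. Opacity becomes much more uniform by the end of the second day, so an overnight gap can make good feed seem weak. Doubling the cholesterol would not substitute for that wait.

After the week of feeding, give a final meal on, say, Tuesday at 08:00. Transfer both groups to fresh water with no food at 10:00, then anesthetize and photograph them on Thursday at 10:00. Use identical lamp, exposure and white balance settings. Count dark livers and divide mean liver gray value by that of neighboring muscle.

Good feed should darken nearly all test livers and lower their ratios, while fasted controls stay clear. Verify lipid in a few with Oil Red O. These expectations are approximate, so establish your stock's timing by following individuals at 0, 24 and 48 hours. Enter the result as fasting-associated steatosis, with the interval, on the batch record.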